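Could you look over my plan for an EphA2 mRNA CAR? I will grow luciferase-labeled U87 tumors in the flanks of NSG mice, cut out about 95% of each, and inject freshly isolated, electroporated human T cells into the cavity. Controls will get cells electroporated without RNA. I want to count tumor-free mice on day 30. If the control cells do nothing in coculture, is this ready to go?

Change the preparation and the endpoint first. In this model, unexpanded human T cells clear most or all remnants within about a month without any CAR, even though they barely kill in coculture. Your day-30 count could make a good construct look useless.

1. Activate and expand all preparations for about five days, delivering mRNA the day before injection. Expect the controls still to clear roughly half of tumors, so you also need an earlier readout.
2. Make EphA2 CAR, irrelevant-CAR and mock cells from the same donor.
3. Inject at surgery (day 0) and again on day 5.
4. Image repeatedly during days 2–8 and compare log bioluminescence between the CAR arm and both controls. On this schedule, control regressions begin around day 8.
5. Continue imaging afterward to record remissions and relapses.

That early window comes from cells carrying three tumor-targeting mRNA CARs and isn't established for your construct, so the later images also protect you from missing a slower response. Start with early burden as your main comparison, and keep day 30 as a secondary outcome.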